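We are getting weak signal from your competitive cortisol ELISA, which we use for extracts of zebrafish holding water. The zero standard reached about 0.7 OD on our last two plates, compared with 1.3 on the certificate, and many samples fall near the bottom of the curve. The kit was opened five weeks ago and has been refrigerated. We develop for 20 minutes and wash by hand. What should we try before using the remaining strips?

The likeliest causes are cold reagents or weakened conjugate. Warm everything for 30 minutes, dilute conjugate freshly, and check the insert's shaking requirement and opened storage limit. Wash gently with azide-free buffer, without letting wells dry.

Then test one strip with duplicate blanks, zeros and two standards, developing for 30 minutes. If the signal recovers, carry on. Even 0.7 is usable if standards separate well and controls pass. If it keeps falling, send us the lot number and readings so we can look into replacing the conjugate or strips.

Samples with low OD are high in cortisol, so dilute them, and evaporate the extraction solvent completely because residue suppresses binding. If you meant low concentration, extract more water or reconstitute in less buffer.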